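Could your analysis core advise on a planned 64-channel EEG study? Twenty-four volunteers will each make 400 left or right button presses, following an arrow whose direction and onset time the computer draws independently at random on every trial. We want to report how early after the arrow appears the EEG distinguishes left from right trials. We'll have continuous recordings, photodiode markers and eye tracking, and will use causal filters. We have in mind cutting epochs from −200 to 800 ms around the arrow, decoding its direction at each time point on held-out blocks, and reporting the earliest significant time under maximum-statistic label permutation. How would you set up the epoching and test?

Because direction is drawn independently on every trial, neither anticipation nor the previous response can systematically predict the current label. The prestimulus interval is therefore a fair baseline, and overlap from earlier trials adds noise without supplying direction information. Photodiode markers remove display timing uncertainty, while causal filters prevent later activity from leaking backward, although they can delay the apparent onset. The −200 to 800 ms window comfortably covers early visual and subsequent motor activity.

Held-out blocks keep slow drifts from linking training and test trials. Eye movements could carry direction information, but arrow-driven saccades should generally follow the first visual response, and the eye tracking will show their timing. Arrow shape and response hand are confounded, which would matter for a claim about motor preparation. Your stated question is when the EEG distinguishes the trial types, and a visual difference legitimately answers it.

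Maximum-statistic permutation controls false positives across time and supports statements about individual time points. The first significant one still depends on sensitivity, so it marks the time by which information is detectable, and weaker information may be present earlier. With about 200 trials per direction in each of 24 people, that is a reasonable quantity to report.

I would keep your plan. Cut the proposed epochs around the photodiode marker from the causally filtered recordings, subtract the prestimulus mean, and train a linear decoder at each time point within each participant, fitting it entirely on training blocks. Average held-out accuracy across participants. For each permutation, shuffle labels within blocks, use that shuffle at all time points, rerun the decoding and retain the maximum group accuracy. Report the first poststimulus time exceeding the 95th percentile of those maxima as the earliest detected left–right difference.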